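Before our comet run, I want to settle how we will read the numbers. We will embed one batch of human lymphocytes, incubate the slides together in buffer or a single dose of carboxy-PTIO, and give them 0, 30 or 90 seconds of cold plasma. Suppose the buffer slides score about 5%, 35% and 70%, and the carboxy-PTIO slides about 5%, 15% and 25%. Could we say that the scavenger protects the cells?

You could. The deciding readings are those at zero seconds, where both sets would sit at about 5%. They would show that the scavenger treatment adds no detectable damage in the same cells, at the same dose and in the same assay.

That is worth a look because carboxy-PTIO, despite protecting naked DNA, can raise comet scores by itself. Half an hour at 37 °C after application from a 1 mM distilled-water stock leaves embedded lymphocytes near 60% damage, and plasma barely changes the score. Laboratories get different results, including no damage or reduced damage in other systems, so each experiment needs its own check. Your zero-second slides supply it.

Go on to compare buffer and scavenger at each exposure time, using independent repeats to estimate the uncertainty. Plot the raw scores and include the zero points so that readers can see the shared low baseline. If the gap holds across repeats, conclude that carboxy-PTIO protects these cells, which supports a contribution from nitric oxide.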